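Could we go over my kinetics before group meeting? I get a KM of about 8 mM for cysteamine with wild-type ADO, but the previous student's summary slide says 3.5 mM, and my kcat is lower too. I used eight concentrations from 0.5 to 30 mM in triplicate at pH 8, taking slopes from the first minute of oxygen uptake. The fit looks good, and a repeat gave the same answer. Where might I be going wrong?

You may not be going wrong at all. Your design is sensible and reproducible, and a roughly twofold difference from a summary slide could easily reflect different conditions. A repeat won't expose a systematic error, though, so I'd check these in order.

1. Find out what the previous student actually did, starting with how much glycerol was in the reaction. At around 40% or more, it markedly lowers KM and raises kcat for mouse ADO, apparently by helping cysteamine bind the iron through both thiolate and amine. That could explain both differences, though a few percent from the enzyme stock wouldn't. Also compare buffer, pH, temperature, enzyme species and construct, and gas mixture. ADO is not saturated with oxygen in air, so both constants are apparent values. Refit their raw rates your way if you can, because a reciprocal plot or narrower substrate range can shift the answer.

2. Measure your cysteamine stock with Ellman's reagent. Oxidation or absorbed water leaves less thiol than you think and inflates KM. Weighing the hydrochloride (113.6 g/mol) as the free base (77.1 g/mol) would alone raise it about 1.5-fold. A concentration error wouldn't explain the lower kcat, however.

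3. Check the pH of the complete reaction at 30 mM. Cysteamine hydrochloride can pull a weak buffer down and distort the top of the curve. Adjust a fresh stock to pH 8 just before use.

4. Consider how much of your enzyme is active. Low Fe(II) occupancy or overestimated protein lowers kcat with little effect on KM. Confirm that you both measured protein the same way, and try preincubating with one or two equivalents of fresh Fe(II), with a matching blank.

5. Look again at the traces. Subtract an enzyme-free rate at each concentration, because thiol autoxidation rises with substrate and can inflate KM. Compare the first and second 30 seconds too, and use the earliest linear stretch after any mixing lag.

With only an afternoon, I'd run 2, 8 and 30 mM using fresh, titrated substrate and blanks, both in your buffer and at their glycerol concentration (try 40% if unknown), calibrating oxygen for each. Add 60 mM, since 30 mM reaches only about 80% of your fitted Vmax, but watch for substrate inhibition. If the rates in your buffer hold, present your 8 mM with its confidence interval and conditions, including glycerol content, and describe 3.5 mM as an earlier estimate whose conditions still need matching.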